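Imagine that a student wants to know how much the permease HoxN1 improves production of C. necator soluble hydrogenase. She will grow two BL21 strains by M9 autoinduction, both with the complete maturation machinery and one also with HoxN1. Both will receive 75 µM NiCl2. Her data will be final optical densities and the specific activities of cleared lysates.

**1. How do these activity values come about?**

Cells take up nickel, and maturation proteins insert it into the enzyme, so lysate activity depends on the dose as well as the strain. Here, 1 µM is sufficient for either strain. Doses of 25–100 µM bring no benefit or cause a loss, and the loss is substantial with HoxN1. Comparing only at 75 µM could therefore hide the two- to threefold advantage that HoxN1 gives at 1 µM.

**2. Could she justify her dose from work on a related enzyme?**

She could not. The regulatory hydrogenase, induced with IPTG in mineral medium, does gain up to 100 µM even with a permease. However, findings differ between labs, and whether enzyme, medium or induction is responsible remains unknown. She needs her own measurements.

**3. What design should she use?**

She should grow each strain in triplicate at 0, 1, 25, 100 and 500 µM, and plot specific activity and final density against dose. If both activity curves peak or plateau at 1 µM, she should report the benefit of HoxN1 there.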